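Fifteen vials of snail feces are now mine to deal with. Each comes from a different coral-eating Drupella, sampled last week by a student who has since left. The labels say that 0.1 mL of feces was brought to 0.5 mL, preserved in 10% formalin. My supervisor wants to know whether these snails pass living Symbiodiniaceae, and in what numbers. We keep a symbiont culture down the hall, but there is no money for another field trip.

What I need is a record of which cells were alive as the formalin went in. Their outlines cannot give me that, because death does not always break a cell. Trypan blue may do it. The reported behavior of Symbiodiniaceae in 10% formalin is that cells fixed alive still shut out the dye for a brief exposure, while earlier casualties stain. These vials could therefore be enough.

That claim rests on slim evidence, so I will start with our culture. Today I will heat-kill half an aliquot and fix killed cells, healthy cells and an equal mixture. Once they have sat about as long as the vials, I will put them through the whole procedure. They should come out blue, brown and about half of each. If needed, I will adjust the stain or homogenize more gently. An intactness count is my last resort, for controls that never separate.

For the feces, I will work in this order.

1. I homogenize for roughly five seconds in the hood, then collect what passes through 120 µm and 20 µm nylon in turn.
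2. I add 100 µL of 0.4% trypan blue to 150 µL of that liquid and allow five minutes at the resulting 0.16%, every time.
3. I take eight hemocytometer readings with the 20× brightfield objective. A symbiont must be round, about 6–12 µm wide, with visible organelles and an obvious pyrenoid or accumulation body. I check identity at greater magnification.
4. I tally golden-brown cells as alive when preserved and blue cells as dead, then divide brown by their sum.
5. I multiply the brown concentration in the chamber by 5 × 5/3, about 8.33, to get live cells per milliliter of feces.

Each snail is one replicate. Any with no detectable symbionts contributes a zero to mean density and no fraction. I cannot say how many swallowed cells survived, because digested ones vanish, and I would need fresh feces to show that any can grow.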